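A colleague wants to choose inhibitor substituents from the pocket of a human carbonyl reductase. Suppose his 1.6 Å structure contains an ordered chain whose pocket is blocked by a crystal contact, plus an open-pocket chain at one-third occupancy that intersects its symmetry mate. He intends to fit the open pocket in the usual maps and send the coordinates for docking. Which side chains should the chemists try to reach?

That choice has to wait for a dependable model of the open chain. Its density is about a third of normal strength and is superimposed on its mate's, so he could fit a pocket side chain into density belonging to the other molecule. His resolution and ordered copy make a temporary tripled cell the default, and building there can be substantially easier. One workable sequence follows.

1. Exclude twinning, a symmetry error and overlooked superlattice reflections.

2. Triple an axis along which the molecules can pack without clashes. Retain the space group if its operators still apply. Taking b as the example, copy the ordered chain by one and two original b translations and include the open chain once, all at full occupancy.

3. Reindex as (h, 3k, l), which cuts completeness to a third. Generate free-R flags for measured and unmeasured reflections alike, preserving the old assignments. REFMAC5 will fill the gaps with values calculated from the model, and this separates the densities.

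4. Correct the open chain and one ordered chain, regenerate the translated copies, and refine with noncrystallographic symmetry restraints. Repeat as needed. Unbuilt stretches may look faint yet remain traceable, and wrong residues can still stand out.

5. Validate geometry and rotamers extensively in every round, especially around the pocket. Two-thirds of the map terms come from the model, so the separation is no new evidence for a conformation. The difference map repeats with the original cell, and each peak must be assigned to a copy by chemistry and contacts.

6. Collapse into the measured cell and delete the duplicates. Leave the ordered chain fully occupied and set the open chain and its solvent to 0.33. Refine once against the original data, then examine R-free and difference density.

He should dock into this final model and have the chemists target only side chains whose positions hold up in the measured cell.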